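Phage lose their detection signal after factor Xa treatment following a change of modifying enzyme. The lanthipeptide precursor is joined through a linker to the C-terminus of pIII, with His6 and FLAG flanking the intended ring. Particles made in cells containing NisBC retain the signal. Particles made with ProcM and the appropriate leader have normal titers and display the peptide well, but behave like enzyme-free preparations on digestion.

Most people first lengthen the linker or induce more ProcM. Neither is likely to help if the enzyme cannot process the tagged core. The fusion already keeps the precursor in the cytoplasm before assembly, so turn to the residues around the ring. The tags count among them, and a highly charged FLAG that causes NisBC no trouble can leave ProcM with no cyclized product, for all its promiscuity.

Replace FLAG with the less charged HA and leave the rest of the phagemid alone. Produce both kinds of phage together, including preparations without ProcM and with each ring residue mutated to alanine. Capture the particles by one tag and probe for the other, then express the digested signal as a percentage of the mock-digested signal.

Resistance above the controls with HA alone identifies the tag as the obstacle, and you should use HA from then on. Rescue is not assured, since this remedy has little testing behind it and its mechanism is unproven. If both versions fail, check ProcM on a natural precursor by mass spectrometry.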